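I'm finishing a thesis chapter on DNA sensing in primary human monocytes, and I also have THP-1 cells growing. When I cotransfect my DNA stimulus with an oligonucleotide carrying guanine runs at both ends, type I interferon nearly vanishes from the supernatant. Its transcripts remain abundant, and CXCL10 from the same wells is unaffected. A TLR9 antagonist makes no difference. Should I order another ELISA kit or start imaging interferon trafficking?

The usual move is to take normal CXCL10 as proof of working protein synthesis and then blame the kit or interferon export. That reasoning fails because CXCL10 can escape a global translational shutdown. DNA like yours can cause one, independently of TLR9, and reduce viability too.

1. Set up untreated cells, stimulus with your oligonucleotide, and stimulus with the same mass of a version carrying thymines in place of the terminal guanines. Record viability. Use several batches, as some also depress interferon mRNA and CXCL10.

2. Put most of your effort into polysome profiles. At roughly eight hours, treat with 100 µg/ml cycloheximide and resolve cytosolic lysates on 10–50% sucrose. Collapsed polysome peaks at 254 nm indicate shutdown.

3. Divide each gradient into about four fractions, adding equal foreign RNA before extraction. After RT-qPCR, divide each fraction's 2^(Ct_spike − Ct_target) by that transcript's sum over all fractions. Escape appears as CXCL10 moving heavier while IFNB1 moves lighter. Follow endogenous transcripts, because plasmid reporters with CXCL10 untranslated regions can miss it.

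4. If you cannot run gradients, label with 1 µg/ml puromycin for ten minutes at about six hours. Blot for puromycin and normalize to total protein. This gives the global answer only.

5. Test retention by assaying lysates alongside a brefeldin A control, and test delivery by complexing the DNAs separately. Add cycloheximide at staggered times too. Similar losses of both cytokines argue against CXCL10 simply being made earlier.

Normal eIF2α and S6 phosphorylation will not rule shutdown out. Include mRNA and puromycin measurements in any rescue, since caspase inhibition can restore secretion by boosting transcripts alone.

Start in THP-1 cells, where the direct evidence lies, then check your primary cells. The sensor, the escape mechanism and whether shutdown precedes cell death are unknown. If translation is intact, pursue trafficking, protein stability and the kit.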